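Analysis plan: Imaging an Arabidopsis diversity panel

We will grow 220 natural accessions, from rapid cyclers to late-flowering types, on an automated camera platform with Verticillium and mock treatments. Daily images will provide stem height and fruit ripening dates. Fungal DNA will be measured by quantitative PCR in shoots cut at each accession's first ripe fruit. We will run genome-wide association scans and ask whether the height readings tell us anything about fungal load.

We will not infer independence from non-overlapping association peaks, since both traits may track developmental speed. Where slow genotypes are more stunted and less colonised, the plants that look best on camera tend to contain more fungus.

For each accession, H will be the ratio of inoculated to mock mean height, and C will be fungal DNA load. Days to ripening, D, will come from mock plants because infection alters the schedule.

Our primary prediction for r(H,C) will be the product r(H,D) × r(C,D). Two moderately strong negative terms would imply roughly +0.3. Support for those signs is narrow and based on fungal outgrowth, so we will estimate both here and allow that DNA may give weaker relationships.

We will then subtract the product from the observed r(H,C) and divide by √[(1 − r(H,D)²)(1 − r(C,D)²)], bootstrapping accessions for an interval. This partial correlation describes what remains beyond timing and carries no causal claim.

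Runs will share reference accessions and be analysed separately. We will scan H, C and D individually, accounting for relatedness, and call no accession resistant from images alone.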